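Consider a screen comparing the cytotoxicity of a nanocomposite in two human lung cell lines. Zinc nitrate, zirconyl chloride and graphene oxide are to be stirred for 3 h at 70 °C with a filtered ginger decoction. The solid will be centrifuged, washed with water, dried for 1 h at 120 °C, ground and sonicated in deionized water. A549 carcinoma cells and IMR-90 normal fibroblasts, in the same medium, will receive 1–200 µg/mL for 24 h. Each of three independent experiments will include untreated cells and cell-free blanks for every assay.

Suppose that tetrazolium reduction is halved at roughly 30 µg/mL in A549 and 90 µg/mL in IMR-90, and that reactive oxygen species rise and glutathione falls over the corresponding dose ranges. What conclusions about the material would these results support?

The results would support dose-dependent cytotoxicity, measured as loss of metabolic activity, with A549 about three times as sensitive as IMR-90 over 24 h. They would also show that oxidative stress accompanies the toxicity in both lines, making it a plausible mechanism.

The threefold figure is the ratio of the half-inhibitory concentrations, 90 to 30 µg/mL. Using the same medium gives the particles similar conditions for aggregating, binding protein and releasing zinc, while the cell-free blanks check for colour or fluorescence produced by the material itself. Rising reactive oxygen species and falling glutathione are complementary signs of oxidative stress, and both track the doses at which each line is affected. This is reasonable behaviour for a zinc-containing composite at tens of micrograms per millilitre.

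A preparation made with ginger could carry bacterial endotoxin, which an hour at 120 °C would not reliably destroy. To explain these results, however, endotoxin would have to halve the metabolic activity of these cells within a day. A549 cells respond weakly to it, and lung fibroblasts respond mainly by secreting cytokines. Both generally tolerate around a microgram per millilitre. Even a heavy load of 1 ng per microgram of washed solid would deliver only 30 to 90 ng/mL at the half-inhibitory doses. That would matter in a macrophage cytokine assay, but it is far too little to account for this toxicity.

The selectivity applies to these two lines, which differ in cell type and growth rate as well as malignancy. Whether oxidation causes the damage could be examined next by antioxidant rescue. As it stands, the screen identifies a material with roughly threefold preferential toxicity towards A549 over IMR-90, associated with oxidative stress.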